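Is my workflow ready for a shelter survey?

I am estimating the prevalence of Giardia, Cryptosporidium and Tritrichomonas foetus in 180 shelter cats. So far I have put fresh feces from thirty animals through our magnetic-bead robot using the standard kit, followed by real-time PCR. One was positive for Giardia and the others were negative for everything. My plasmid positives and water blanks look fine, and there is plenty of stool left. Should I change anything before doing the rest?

Each result reflects both the parasite DNA in the stool and whatever else reaches the eluate. With cat feces, a standard bead kit can carry PCR inhibitors into nearly every extract, making light infections look negative. Plasmid in clean buffer cannot reveal this, and stool consistency is no guide.

Pilot a solvent wash before lysis. Chloroform:methanol dissolves lipids, while DNA should mostly stay with the solids. Use a fume hood and chloroform-resistant tubes.

1. Homogenize the stool and weigh out 100 mg.
2. Add 1 mL of chloroform:methanol (2:1 by volume).
3. Mix vigorously for 30 seconds and vortex for 10 seconds.
4. Spin for 5 minutes at 2,000 rpm, adjusting for your rotor if the solids do not separate.
5. Discard both liquid phases as halogenated waste, keeping all solids, including those at the interface.
6. Dry at 40°C for 10 minutes, or until the solvent is gone.
7. Start the normal kit protocol with the dried solids.

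Extract paired aliquots with and without washing, including known positives. Add equal amounts of a control DNA that the stools lack to reactions containing extract or water. Calculate ΔCt as the Ct with extract minus the mean water Ct from the same run, since controls drift between runs. Percent recovery is about 100 × 2^(−ΔCt). A ΔCt above 1 means inhibition, and above 3 means strong inhibition.

Expect the wash to remove roughly three to four cycles of delay from badly inhibited material. Adopt it if ΔCt falls and the known positives amplify at least as early, because the spike cannot reveal lost DNA. Then redo your first thirty.

Keep monitoring, as nearly half may remain strongly inhibited. Dilute or repurify those before calling them negative.

The evidence covers one platform and one inhibition assay, with no comparison against bead beating or inhibitor-removal buffers. Performance after freezing is not established, so pilot on stool stored like yours.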